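## Early brain coagula move

In at least one mouse model of cerebral malaria, IL-10 knockouts infected with Plasmodium chabaudi, live imaging of the superficial cortex shows transient, flowing coagula on day 3 of infection. Uninfected mice show none. Perfused sections stained for fibrin(ogen) give only a weak, inconclusive signal at this stage. By day 7, many thrombi are stationary, some block vessels, and both methods detect them.

Relying on the usual perfused sections alone therefore risks dating the onset of clotting too late.

## Skipping perfusion may not be enough

Perfusion could wash out loose coagula, but this is unproven. The gap could instead reflect sampling and sensitivity: a recording can catch rare, passing events that a section would miss even without perfusion.

## Image live to time onset

Image anaesthetised infected and uninfected mice through a surgically thinned skull. Take two-photon stacks at 4–6 sites and time series lasting 15–45 minutes. Coagula are already present on day 3, so start earlier. Stacks span only 50–200 µm in depth, so deeper clotting remains unseen.

One workable labelling recipe is 100 µL of Alexa 488-conjugated fibrinogen (1.5 mg/mL) intravenously at both 48 and 24 hours before imaging, with 2% Evans blue (4 mL/kg intraperitoneally) to mark plasma. In GFP reporter mice, use the Alexa 647 conjugate and omit Evans blue to avoid spectral overlap. Thrombi appear bright against dim flowing fibrinogen, although some occlusions stay dark and the label cannot distinguish fibrin from fibrinogen. Avoid pretreatment with the anticoagulant heparin as a precaution.

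## If you need to rely on sections

Immersion fixation is unproven for catching these coagula, so check it first. At your earliest suspected time point, split affected and control animals between your usual perfusion and immersion fixation without perfusion or heparin. Stain them together for fibrin(ogen) and count intravascular aggregates blind. Compare each preparation with its own controls, since retained plasma and post-mortem clots can add background.

If either shows an excess, clotting has begun by then, so use the clearer preparation and sample earlier. Whenever sections show no excess, image live before concluding that clotting has not begun.

## Other models and organs

Whether sections miss an early mobile stage elsewhere, including in P. berghei ANKA infection, is unproven, but allow for it. Use perfused sections for established thrombi, and choose live imaging when you need to know when clotting starts.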